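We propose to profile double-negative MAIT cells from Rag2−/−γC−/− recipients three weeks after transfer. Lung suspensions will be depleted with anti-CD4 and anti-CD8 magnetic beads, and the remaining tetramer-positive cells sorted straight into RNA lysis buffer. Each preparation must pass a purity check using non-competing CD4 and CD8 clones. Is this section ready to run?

Bound antibody hiding residual cells would be the standard objection, but your non-competing clones answer it. I paused instead over the use of depletion to define a subset. When a population expands after treatment, the targeted types are not necessarily missing from the final sample.

MAIT transfers are a case in point. Injecting anti-CD4 and anti-CD8 on day 2 and day 5 or 6 removes conventional T cells but, for unknown reasons, scarcely alters eventual MAIT frequency or the CD4+/CD8+/double-negative balance. Calling such a graft double-negative would be wrong.

That mismatch requires living cells to remain between treatment and a later readout. You physically remove the labelled cells, verify their absence and lyse the rest immediately. Nothing can subsequently grow or change its coreceptors, so the population you check is the population you sequence. Run the bead depletion as written, and describe the RNA as coming from double-negative MAIT cells.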